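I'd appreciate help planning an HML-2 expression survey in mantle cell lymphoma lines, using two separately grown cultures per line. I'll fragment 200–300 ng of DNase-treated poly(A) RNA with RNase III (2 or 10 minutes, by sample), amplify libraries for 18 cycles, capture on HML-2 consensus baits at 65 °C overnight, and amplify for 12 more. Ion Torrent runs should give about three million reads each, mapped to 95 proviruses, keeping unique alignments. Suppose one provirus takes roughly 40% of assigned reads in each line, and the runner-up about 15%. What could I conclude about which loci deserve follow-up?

Your readout counts fragments that bind the baits, amplify and align to just one provirus, so it helps to ask what could produce a 40% share without abundant RNA from that locus. Residual genomic DNA should spread reads across many proviruses, roughly according to their capturable, mappable length. After DNase treatment and poly(A) selection, it is an unlikely source of one dominant locus. Host transcription running through a provirus could produce one, but that would still be real RNA from the locus, with its promoter left to identify.

Preparation differences could also move the shares. Longer RNase III digestion shortens fragments, and 30 PCR cycles can magnify small biases. To reverse your top two, though, these effects would need to favour one about 2.7-fold over the other. Each locus contributes many different fragments, which averages out much of that bias. A preparation accident should also change the leader between samples, whereas yours recurs in every line. If it holds across both cultures and digestion times, I would dismiss this explanation.

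What could be hidden matters more for the bottom of your list. Young, nearly identical proviruses lose many reads when you keep only unique alignments, and divergent ones may be captured less efficiently. Those losses could reach severalfold, so a low count does not establish silence, and the percentages are not exact transcript shares. They would not, however, create the leader's locus-specific reads.

You could reasonably conclude that the 40% provirus is consistently and prominently transcribed in these lines and deserves follow-up first, with the 15% locus second. Confirm both by locus-specific RT-qPCR with no-RT controls, and examine strand and flanking transcription to see what drives them. Check the discarded multimapping reads before ruling out young loci, and include normal B cells if you later want to claim an association with lymphoma.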